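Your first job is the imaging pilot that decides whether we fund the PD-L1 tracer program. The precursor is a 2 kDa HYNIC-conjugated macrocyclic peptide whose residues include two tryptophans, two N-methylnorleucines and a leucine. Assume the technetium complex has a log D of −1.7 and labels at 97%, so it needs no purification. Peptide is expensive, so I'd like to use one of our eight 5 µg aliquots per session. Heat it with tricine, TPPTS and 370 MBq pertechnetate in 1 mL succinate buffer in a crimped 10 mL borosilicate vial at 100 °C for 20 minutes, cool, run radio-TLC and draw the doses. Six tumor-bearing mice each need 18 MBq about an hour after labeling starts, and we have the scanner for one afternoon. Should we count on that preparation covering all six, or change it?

Decay alone leaves ample activity. With a six-hour half-life, 370 MBq becomes about 330 MBq after an hour, against 108 MBq for six mice. About a third of the preparation must therefore be deliverable, and nominal doses of 55 µL are practical. Ordinary syringe losses and staggered injections fit within that margin. Labeling efficiency is given as 97%, and each mouse would receive only about 0.14 nmol of peptide, so neither chemistry nor target saturation is an obvious obstacle.

The less secure assumption is that the product stays in solution. There are only 5 µg of peptide, at 2.5 µM, heated in bare glass without surfactant or carrier. A log D of −1.7 argues against strong overall lipophilicity, but charged coligands can produce that value while the tryptophans, N-methylnorleucines and leucine still present a sticky hydrophobic face. Assuming a typical adsorption capacity of 0.1 to 0.3 µg/cm² and about 10 cm² wetted during handling, the vial could hold 1 to 3 µg. Further loss in syringes could then use up the margin.

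Radio-TLC would not warn of this, because it describes only the liquid sampled. A preparation could read 97% pure while much of its activity remained on the wall. Such a loss is not established, but discovering it during the only scanner afternoon would cost far more than one aliquot. Adding more peptide could help, although it would raise expense and lower molar activity, so suppressing adsorption is the better choice.

Change the preparation by including about 0.05% polysorbate 80 in the labeling buffer, using that buffer to rinse the aliquot into the vial. Spend one aliquot on a full rehearsal beforehand, confirming that purity holds and that six syringes actually expel 18 MBq each at the planned times. Confidence is moderately high that the modified preparation will cover all six mice.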